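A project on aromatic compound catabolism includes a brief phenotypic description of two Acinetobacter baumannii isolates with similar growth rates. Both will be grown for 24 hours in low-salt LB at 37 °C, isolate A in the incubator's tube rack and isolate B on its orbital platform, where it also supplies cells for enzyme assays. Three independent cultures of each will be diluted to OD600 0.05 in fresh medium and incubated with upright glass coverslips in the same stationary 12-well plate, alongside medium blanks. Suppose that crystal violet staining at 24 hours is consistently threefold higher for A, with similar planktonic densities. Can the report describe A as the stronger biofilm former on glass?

Let's start with what the assay controls. Both isolates share a plate, medium and surface, and the blanks account for stain sticking to glass. Similar growth rates and planktonic densities make a simple growth advantage unlikely, and a consistent threefold difference across independent cultures is hard to put down to rough rinsing. So we can accept that A's inoculum leaves more biomass on the coverslip.

Now we trace the inocula back. A spent 24 hours standing in a rack, while B spent them shaking. Every A replicate therefore comes from a static culture and every B replicate from an aerated one, so replication cannot separate isolate from history. For a strict aerobe such as A. baumannii, that is a large difference. A static tube develops a steep oxygen gradient and favours growth at the air–liquid interface, where cells can form a pellicle rich in adhesive pili and matrix. It may also enrich more adherent variants. A could thus enter the plate already primed to attach, perhaps in small aggregates.

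Could dilution and another day's growth erase that? Going from OD600 0.05 to a final density of perhaps 1 to 3 gives us only four to six doublings. That would dilute inherited surface proteins, but attachment begins in the first hours, before they are lost, and early colonisers seed the later biofilm. Any enriched variants would persist as well. Matching optical density does not match adhesiveness, and similar planktonic densities at the end tell us little about that head start. We cannot say that preculture explains the whole threefold difference, but it plausibly acts in exactly the observed direction.

There is a serious risk that we would be attributing an effect of preculture to the isolate, so the report should not yet call A the stronger biofilm former. We should repeat the assay with both isolates precultured side by side on the shaker, and make the claim if A's advantage remains.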